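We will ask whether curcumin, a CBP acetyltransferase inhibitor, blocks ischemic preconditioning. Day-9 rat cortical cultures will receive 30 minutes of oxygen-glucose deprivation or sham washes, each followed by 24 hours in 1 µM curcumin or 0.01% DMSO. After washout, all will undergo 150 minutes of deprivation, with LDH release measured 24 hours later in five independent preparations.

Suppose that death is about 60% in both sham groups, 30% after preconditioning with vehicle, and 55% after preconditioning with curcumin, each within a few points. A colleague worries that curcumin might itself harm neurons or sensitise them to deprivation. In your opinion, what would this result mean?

The result would mean that curcumin blocks most of the protection from preconditioning. The benefit shrinks from about 30 percentage points with vehicle to about 5 with curcumin.

The sham groups answer the colleague's worry. They receive the same drug exposure, washout and severe deprivation, so general toxicity or sensitisation large enough to explain a 25-point rise should appear there too. Instead, death is about 60% with or without curcumin, leaving ample room to detect an increase. Curcumin therefore interferes with the development of tolerance during the intervening day. This is consistent with a role for CBP, although curcumin has too many targets to identify the enzyme responsible.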